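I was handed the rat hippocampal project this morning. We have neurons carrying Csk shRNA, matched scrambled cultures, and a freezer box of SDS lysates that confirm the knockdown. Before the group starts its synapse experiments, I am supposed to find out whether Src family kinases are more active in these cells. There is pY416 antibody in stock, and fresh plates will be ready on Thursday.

Csk acts at the plasma membrane, so unchanged internal kinase could swamp the effect in those frozen lysates. I need Thursday's live cells. I'll biotinylate their surfaces, quench, lyse in Triton, keep some input, and run a streptavidin pull-down. I must avoid SDS until elution, or the unlabeled kinases will fall off their surface partners. Then I'll compare pull-down pY416 / input pY416 between paired cultures. I only know of support in mouse cortical neurons, so I'll examine each signal separately too. If input rises clearly, plain lysates may do here.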